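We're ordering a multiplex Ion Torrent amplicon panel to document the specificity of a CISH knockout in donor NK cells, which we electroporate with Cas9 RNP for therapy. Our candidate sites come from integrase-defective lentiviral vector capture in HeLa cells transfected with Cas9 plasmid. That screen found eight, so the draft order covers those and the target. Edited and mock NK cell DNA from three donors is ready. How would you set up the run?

Sequencing only the captured sites is customary, but it assumes that HeLa reveals the sites most vulnerable in NK cells. Capture can miss rare breaks and rankings can shift, so all eight could be negative while others are edited.

Before ordering, add every computationally predicted site with up to three mismatches in the 19 PAM-proximal bases, even those silent in HeLa. Sequence the combined panel deeply in edited and mock NK cells, confirming weak signals across donors. How often such misses occur is unknown. Restrict your claim to the tested sites and your detection limit.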